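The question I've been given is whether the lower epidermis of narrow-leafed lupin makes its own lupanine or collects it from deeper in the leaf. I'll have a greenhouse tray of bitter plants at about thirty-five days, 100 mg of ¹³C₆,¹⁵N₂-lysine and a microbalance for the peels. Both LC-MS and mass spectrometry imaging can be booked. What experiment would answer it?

Any test of "makes or collects" invites me to cut off the possible supplier and see whether product still appears. But that cut changes two things, the supply and the condition of the cells left behind. If product fails to accumulate, I can't tell which change was responsible.

A peel floating on labeled medium would be just such a test. Lupin peels of this kind can't even keep their existing alkaloids, which are nearly gone in six hours. Whether the cells die, convert them or release them is an open question. I'd be liable to write "collects" even for a tissue that makes a great deal.

The leaf therefore has to stay in one piece while it's labeled. I'll feed 5 mM lysine continuously through the cut petiole, and peel only as I harvest, straight into liquid nitrogen. Triplicates at 0, 6, 10, 18 and 24 hours should catch the product before it spreads far. If the epidermis is a source, I expect it to lead in labeled lupanine per milligram and in percent labeling. That would be more persuasive if it holds no more labeled lysine than the remainder. I'll also image extra leaves at 6 and 10 hours to see independently where labeled lupanine first appears.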